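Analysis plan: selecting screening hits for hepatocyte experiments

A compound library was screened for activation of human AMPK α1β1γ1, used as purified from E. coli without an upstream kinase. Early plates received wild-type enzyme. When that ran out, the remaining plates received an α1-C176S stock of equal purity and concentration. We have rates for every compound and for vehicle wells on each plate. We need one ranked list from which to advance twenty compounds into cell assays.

Do not pool the plates yet. Bacterial wild-type carries substantial β1-Ser108 autophosphorylation, whereas C176S, although activatable, should have none detectable. Compounds needing this pocket-stabilising phosphate will rank too low on mutant plates, and normalising to vehicle cannot repair that.

Confirm the difference by blotting both stocks for pSer108 and total β1, as prior evidence is limited. Treat both with CaMKK2 and MgATP until pSer108 and pThr172 plateau, and verify comparable A-769662 responses. Then rescreen with matched enzyme, including the apparent negatives from mutant plates, before selecting twenty.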